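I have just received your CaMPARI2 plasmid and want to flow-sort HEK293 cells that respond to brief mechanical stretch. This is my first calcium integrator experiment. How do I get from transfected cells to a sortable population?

Stretch the cells under 405 nm light, then dissociate them and sort on the red/green ratio. Conversion is irreversible, so calcium rises during harvesting won't add label without violet light.

Plate on fibronectin-coated silicone and work 24 to 48 hours after transfection, in calcium-containing HEPES saline without phenol red. Start with even illumination at about 100 to 200 mW/cm² for 10 seconds from stretch onset. Pilot one, three and ten rounds, a minute or two apart, and keep the dose that best separates stretched from light-only cells. Also include untransfected cells, stretch without light, and 5 µM ionomycin plus light as your positive control.

Harvest promptly into cold calcium-free PBS with 1% BSA and 1 mM EDTA, filter, and add a far-red viability dye. Gate live, green singlets and plot red (561 nm excitation) against green (488 nm), with the sorter's violet laser off. Draw a diagonal gate above about 99% of light-only cells, since red alone selects high expressers. Sort into complete medium within a few hours.

If ionomycin works but stretch doesn't, check that the cells stayed attached, then try a range of strains, around 5 to 20%. Native HEK293 responses can be weak, so Piezo1 cotransfection makes a useful mechanical control. For regrowth and repeated sorting, make a stable line first.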